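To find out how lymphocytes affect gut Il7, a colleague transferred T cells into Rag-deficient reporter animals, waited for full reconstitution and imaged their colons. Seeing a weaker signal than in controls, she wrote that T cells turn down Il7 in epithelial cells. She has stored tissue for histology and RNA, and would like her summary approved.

This quick conclusion may have the per-cell change backwards. T cells use up IL-7, shrinking the expanded epithelium, which alone reduces light. Il7/β-actin largely ignores that shrinkage because both transcripts are lost together, and it can increase as receptor-dependent repression of Il7 apparently lifts.

Approval should wait until she counts producers and runs the qPCR. Relative light divided by relative producer number gives approximate activity per cell, which should track the qPCR's direction. Results elsewhere have been mixed, so she needs to check that agreement in her own tissue.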